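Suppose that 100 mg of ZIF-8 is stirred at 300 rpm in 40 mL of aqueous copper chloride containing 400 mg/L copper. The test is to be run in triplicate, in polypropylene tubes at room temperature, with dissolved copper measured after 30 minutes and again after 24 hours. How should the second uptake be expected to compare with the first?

The two readings are separated by enough time for the solid to become a different material. Uptake can be expected to climb steadily while binding sites persist, but a sorbent that changes structure may end up retaining less than it first caught.

ZIF-8 can undergo such a change in copper chloride. The supply of metal limits uptake to 400 × 0.040/0.100 = 160 mg/g, but nothing obliges the solid to approach that ceiling with time. Predicting “the same or higher” risks overstating its capacity and dismissing a sound 24-hour result as contamination.

The later uptake can in fact be about 20–25% lower, however closely the early triplicates agree. Weak binding combined with framework collapse is the probable explanation. Findings vary among laboratories, so the prediction needs checking. Add promptly filtered samples at 5, 10, 20, 45, 60, 75, 90 and 120 minutes and at 6 hours, and look for a concentration minimum followed by a rise beyond replicate scatter. Calculate equilibrium uptake from successive late points that agree, and list any peak as transient. Finally, compare diffraction patterns before and after exposure. If the phase has changed, assign the plateau to the transformed solid.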